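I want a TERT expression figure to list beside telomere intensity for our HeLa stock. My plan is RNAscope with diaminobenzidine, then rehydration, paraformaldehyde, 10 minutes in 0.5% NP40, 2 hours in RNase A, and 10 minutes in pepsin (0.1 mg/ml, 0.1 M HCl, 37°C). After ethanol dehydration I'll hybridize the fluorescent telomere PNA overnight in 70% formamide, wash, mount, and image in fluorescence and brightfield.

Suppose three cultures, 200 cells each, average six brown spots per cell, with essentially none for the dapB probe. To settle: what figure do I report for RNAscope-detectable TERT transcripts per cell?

Follow one TERT transcript through your procedure. It is fixed in place, binds its probes and acquires an amplification tree, whose peroxidase surrounds it within minutes with polymerized diaminobenzidine. From then on, the deposit is what you count, and the RNA is no longer needed.

Could the telomere steps strip that deposit? It first meets water and paraformaldehyde, which further secures the surrounding protein. NP40 extracts lipids but cannot dissolve the polymer. Two hours of RNase destroys the transcript and leaves its marker behind. Acid pepsin is the most plausible threat, but ten minutes at 0.1 mg/ml would have to digest away the twice-fixed material holding the spot, which would also show as damaged or missing cells. Ethanol and overnight formamide then leave the insoluble deposit essentially unchanged. Appreciable undercounting from these steps is unlikely, and the blank dapB control argues against their creating brown spots.

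Report about six RNAscope-detectable TERT transcripts per cell, measured as spots in three cultures of 200 cells each, with the spread among culture means and essentially zero dapB background. No correction for the subsequent telomere staining is needed.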